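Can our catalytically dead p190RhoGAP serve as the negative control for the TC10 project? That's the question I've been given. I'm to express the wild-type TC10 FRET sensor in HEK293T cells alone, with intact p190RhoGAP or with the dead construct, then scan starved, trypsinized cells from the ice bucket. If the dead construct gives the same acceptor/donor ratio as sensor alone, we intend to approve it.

A working GAP would pass that test too. These cold, starved HEK293T suspensions already have the TC10 sensor at its floor, so leftover activity would be invisible. Fixed, attached cells read almost fully active, which gives the construct a real chance to fail.

I'll skip starvation, fix the monolayers in place and read the plate, adding p50RhoGAP as a positive control. I'll approve the dead construct if it matches sensor alone there while p50RhoGAP and intact p190RhoGAP bring the ratio down.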